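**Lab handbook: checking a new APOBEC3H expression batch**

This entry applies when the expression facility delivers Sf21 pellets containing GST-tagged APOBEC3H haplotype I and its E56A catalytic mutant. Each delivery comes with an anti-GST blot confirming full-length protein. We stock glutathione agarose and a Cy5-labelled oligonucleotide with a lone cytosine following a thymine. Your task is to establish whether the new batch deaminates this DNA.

This fusion can be active on glutathione agarose and undetectably active after elution. Never reject a batch because its eluate is negative.

1. Book capture and assay together, because refrigerated beads lose activity too.
2. Wash loaded resin in cold PBS containing 250 mM NaCl, initially with 1% Triton X-100 to remove contaminants, then without to clear detergent.
3. **Leave the protein bound**, since this matters most for preserving activity. Suspend to 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
4. Dispense 18 µL immediately, remixing and using wide-bore tips for even loading.
5. Add 2 µL of 1 µM oligonucleotide and shake for two hours at 37°C to prevent settling.
6. Treat the supernatant with uracil DNA glycosylase, then alkali, to cut deaminated strands. Quantify background-corrected product/(product + remaining substrate) on a denaturing gel.
7. Require blank E56A and no-glycosylase lanes to exclude contaminating activities. Include a uracil oligonucleotide with beads to verify recovery and cleavage.

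The elution loss has not been quantified. To check yours, compare equal amounts of bound and eluted protein.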